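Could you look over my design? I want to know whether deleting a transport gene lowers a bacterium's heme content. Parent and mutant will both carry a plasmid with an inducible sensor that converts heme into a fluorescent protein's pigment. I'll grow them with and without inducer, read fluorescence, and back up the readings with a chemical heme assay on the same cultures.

Cells with a leaky sensor promoter make heme-degrading enzyme even without inducer, so none of your cultures counts as sensor-free. A mutant can show a chemically verified deficit, induced or not, yet have surplus heme without the sensor. If the enzyme's drain on heme is what causes this, it must affect the two strains unequally. Add parent and mutant carrying empty vector, about four biological replicates each, matching medium, heme supply and harvest time. Run the same chemical assay, normalize to biomass, and let the empty-vector mutant-to-parent ratio decide whether your deletion lowers heme.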